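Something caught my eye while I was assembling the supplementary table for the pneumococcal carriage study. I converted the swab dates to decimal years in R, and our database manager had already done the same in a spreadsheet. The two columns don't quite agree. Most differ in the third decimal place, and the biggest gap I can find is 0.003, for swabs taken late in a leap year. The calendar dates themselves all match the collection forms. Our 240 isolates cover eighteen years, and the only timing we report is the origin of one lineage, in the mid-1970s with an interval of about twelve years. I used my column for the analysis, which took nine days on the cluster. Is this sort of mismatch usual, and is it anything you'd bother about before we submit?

Yes, it's usual, and I wouldn't rerun anything. A gap of 0.003 years is about one day, which is negligible against eighteen years of sampling and an interval of about twelve years on your estimate. Two runs of the same analysis would probably differ by more through chance alone.

There are several conventions for decimal years. Some divide by 365 or 365.25 while others use the actual length of the year, and some count 1 January as day zero while others count it as day one. A gap that peaks late in a leap year is just what those differences produce, and you've already checked what matters, which is that the calendar dates match the forms.

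Put your R column in the supplementary table, since that is what the analysis used, alongside the calendar dates in YYYY-MM-DD format. Leave out the spreadsheet version, add a footnote naming the R function or formula, and go ahead and submit.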